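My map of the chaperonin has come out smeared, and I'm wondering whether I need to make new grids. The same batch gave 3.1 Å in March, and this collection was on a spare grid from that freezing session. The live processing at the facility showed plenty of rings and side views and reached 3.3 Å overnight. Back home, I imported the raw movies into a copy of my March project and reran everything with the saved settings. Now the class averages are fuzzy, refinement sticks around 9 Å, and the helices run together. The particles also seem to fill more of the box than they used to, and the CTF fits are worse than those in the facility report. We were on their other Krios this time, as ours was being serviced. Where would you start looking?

Start with the pixel size, because you've probably carried March's value over to a different microscope. Particles filling more of the same box suggest that the new pixels are smaller, and the wrong value would also spoil the CTF fits. You don't need new grids, since these movies have already reached 3.3 Å.

Compare your import settings with the facility report in this order.

1. Check the calibrated pixel size of the raw movies. Ask whether they were saved in super-resolution, and whether the report quotes a binned value. Particles that look twice as wide point to this, while a smaller change suggests a different magnification or detector. For EER, check the upsampling factor too.

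2. Make sure you're using this session's gain reference and defect file, with the right flip and rotation. Stripes or a fixed pattern in the corrected micrographs give away a mismatch.

3. Update the total dose and frame count or EER grouping, as March's values could distort the dose weighting. Confirm voltage and Cs while you're there, and drop any inherited beam tilt or magnification corrections.

For a quick test, import about 100 movies into a fresh project with the facility's values, then run motion correction and CTF estimation. The defocus values and fit resolutions should closely match theirs for the same movies.

If they do, rerun everything from import, since editing the pixel size at refinement leaves the wrong CTF estimates in place. Choose a box about 1.5 to 2 times the particle's longest dimension, and recheck any settings given in pixels. Make fresh templates, masks and an ab initio model, or resample the March ones to the new pixel size and box.

If you still fall short, ask the facility for their exported job settings, corrected micrographs and particles. Refining their particles at home will show whether the remaining fault lies in your preprocessing or your refinement, and gives you a usable map in the meantime.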